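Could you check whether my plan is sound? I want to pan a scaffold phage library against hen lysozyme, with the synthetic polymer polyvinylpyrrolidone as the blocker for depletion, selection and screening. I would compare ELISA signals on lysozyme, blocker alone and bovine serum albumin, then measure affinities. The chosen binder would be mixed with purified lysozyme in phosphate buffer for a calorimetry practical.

Go ahead with the controls you have. An extra test against a related protein is needed when the blocker or samples contain one, as milk contains lysozyme's homologue α-lactalbumin. In that setting, cross-reactive clones can survive depletion and pass an albumin control. Your blocker is a synthetic polymer, and the practical uses only purified lysozyme in buffer, so no relative enters at either stage. Pick clones that bind lysozyme with low signals on polymer and albumin, confirm their affinities, and use one that suits your calorimeter.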